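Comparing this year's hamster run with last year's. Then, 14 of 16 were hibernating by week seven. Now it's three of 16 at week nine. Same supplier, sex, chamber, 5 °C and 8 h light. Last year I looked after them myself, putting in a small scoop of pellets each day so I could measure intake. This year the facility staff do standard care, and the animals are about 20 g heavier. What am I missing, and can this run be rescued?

My best bet is the feeding. Your small daily scoop was probably a ration, whereas standard care usually means a full hopper. Food shortage is a strong trigger in Syrian hamsters, and freely fed animals often take three months, so the delay and extra 20 g both fit. The run can very likely be rescued, and the three hibernators show that the conditions can work.

Spend a morning watching the staff and compare their routine with your records, looking at these things in order:

- Check how much food they give and whether the diet has changed. If you rarely had leftovers last year, you were probably rationing. Also compare arrival weights and ages, in case this batch simply started bigger.
- See what happens to the hoard and nest. Stored food defeats a ration, and full cage changes destroy the nest. Switch to measured floor feeding and spot cleaning.
- Look for disturbance, especially handling during health checks or lights switched on outside the 8 h day. Ask for quiet visual checks within the light period. If these are males and their testes are still large, run a light logger overnight.

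I would leave the three hibernators alone, clear the other 13 animals' hoards and put them back on last year's weight of pellets. If you have no record, start at 8 to 10 g daily, adjusted individually. Aim gradually for 115 to 135 g, as animals above 140 g often hibernate poorly. If you need to prove the cause, ration only half for the first three weeks.

For any still active at that weight, give 10 g one day, 5 g the next and 3 g daily thereafter, which should bring torpor in roughly ten days. Try a few first, since it is uncertain whether this ration is best given as pellets or richer sunflower kernels. Get restriction in the cold approved, with weight and bout-length limits, because failed arousal can kill. Keep water available, weigh active animals twice weekly and check torpid animals' breathing daily.

If most are still active at week 16, use the hibernators you have and start a lighter cohort. Record the feeding change, since onset times will not be directly comparable between years and underfeeding may affect your measurements. Put the routine on the cage cards, including a warning that a cold, motionless hamster may be torpid.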